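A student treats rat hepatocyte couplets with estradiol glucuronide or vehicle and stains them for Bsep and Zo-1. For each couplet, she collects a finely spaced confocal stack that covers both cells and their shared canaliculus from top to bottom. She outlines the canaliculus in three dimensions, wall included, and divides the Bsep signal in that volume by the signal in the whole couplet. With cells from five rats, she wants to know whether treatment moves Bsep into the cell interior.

**1. When can a canalicular fraction be a poor measure of retrieval?**

It can be weak when it comes from one thin optical slice. That slice may pass through microvilli or open lumen, so the middle of the canaliculus can look dim without any transporter having left. This probably explains why single-slice profiles work better when signal at the Zo-1 peaks is divided by nearby cytoplasmic signal.

**2. Does that concern apply to these couplets?**

No. Her stacks contain the entire canaliculus, so all its microvilli contribute, wherever they lie. Empty lumen adds almost nothing to a background-corrected sum. No chance choice of plane decides how much membrane is counted.

**3. How should she finish the analysis?**

She should keep her fraction. After subtracting background, she divides summed canalicular Bsep by summed whole-couplet Bsep, using unsaturated images and the same outlining rule throughout. She then averages the couplets for each rat and condition, and compares the five pairs of values. A lower fraction after treatment supports redistribution into the cells.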